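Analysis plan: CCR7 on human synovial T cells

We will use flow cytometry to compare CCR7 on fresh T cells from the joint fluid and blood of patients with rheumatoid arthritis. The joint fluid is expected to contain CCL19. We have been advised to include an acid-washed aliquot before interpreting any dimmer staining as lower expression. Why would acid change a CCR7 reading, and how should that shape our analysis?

Low pH releases bound chemokine. In inflamed mouse lymph nodes supplied with extra CCL19, the ligand occupies CCR7 and blocks antibody clone 4B12, dimming T cells, and a short acid wash largely closes the gap with controls. CCL19 also internalizes CCR7, so recycling during handling could account for part of the recovery. Findings differ between laboratories, and for human cells and their antibodies we will treat masking as possible but unproven.

We will therefore check paired aliquots from both sites. One will receive 0.2 M acetic acid with NaCl, initially for 15–60 seconds on ice, followed by neutral buffer. We will confirm the salt against an established stripping protocol, as 0.5 M is conventional but this method specifies 0.5 mM. The other will receive matched neutral handling. Both will be Fc-blocked and stained alongside isotype controls, and we will shorten any wash that dims blood cells.

We will tabulate CCR7-positive percentages under both conditions, and report masking when acid alone moves joint cells toward their paired blood values.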